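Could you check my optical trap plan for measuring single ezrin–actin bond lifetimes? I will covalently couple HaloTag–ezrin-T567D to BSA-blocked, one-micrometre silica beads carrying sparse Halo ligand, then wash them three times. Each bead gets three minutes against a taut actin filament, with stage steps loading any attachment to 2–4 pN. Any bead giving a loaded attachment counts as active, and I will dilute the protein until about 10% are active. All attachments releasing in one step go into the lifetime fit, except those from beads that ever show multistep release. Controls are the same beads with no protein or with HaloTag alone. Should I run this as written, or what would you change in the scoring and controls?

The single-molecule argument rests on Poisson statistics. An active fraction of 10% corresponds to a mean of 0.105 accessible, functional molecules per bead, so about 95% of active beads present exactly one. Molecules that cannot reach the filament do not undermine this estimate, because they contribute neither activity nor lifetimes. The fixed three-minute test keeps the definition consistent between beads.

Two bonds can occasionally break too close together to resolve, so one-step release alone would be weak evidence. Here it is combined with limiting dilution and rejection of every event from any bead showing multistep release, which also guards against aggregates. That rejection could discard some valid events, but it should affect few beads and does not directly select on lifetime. What if some ezrin never reacts with the sparse ligand and instead sticks to the blocking layer? The strength of the covalent linkage would then be irrelevant. That molecule could catch actin and be stripped from the bead by the stage step, giving a single release that looks like unbinding but tends to come too early. With so little coupled protein, even slight adsorption could account for a noticeable share of active beads. Protein-free and HaloTag-only beads would stay quiet, having no actin-binding domain.

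One trace cannot identify which interface failed, but the bead's later behaviour helps. A stripped bead should fall silent, while anchored ezrin remains available to rebind. Accepting any single attachment throws that distinction away. The frequency of adsorption cannot be predicted from the coupling chemistry and needs a direct test.

Revise the plan so that a bead needs at least two separate loaded attachments before it counts as active or contributes lifetimes. Tally one-off beads separately and retain the other rules and controls. To gauge the risk from adsorbed protein, assay ligand-free beads exposed to HaloTag–ezrin-T567D and washed identically.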